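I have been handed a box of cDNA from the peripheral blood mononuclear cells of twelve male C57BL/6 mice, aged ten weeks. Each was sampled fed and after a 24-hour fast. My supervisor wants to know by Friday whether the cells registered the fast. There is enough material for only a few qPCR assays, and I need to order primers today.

My instinct is to order PPARα targets, as I would for human cells. In these mice, though, I would expect no clear increase in Cpt1a or Slc25a20 and a drop in Plin2, making a good fast look failed. I will order Srebf1, Insig1 and Scd1, since falling insulin suppresses the SREBP-1 pathway. After normalizing to reference genes, I want 2^(−ΔΔCt), using fasted minus fed, below one for all three across the group. Results from other labs are mixed, so I will check mine against the animals' weight and ketone records.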